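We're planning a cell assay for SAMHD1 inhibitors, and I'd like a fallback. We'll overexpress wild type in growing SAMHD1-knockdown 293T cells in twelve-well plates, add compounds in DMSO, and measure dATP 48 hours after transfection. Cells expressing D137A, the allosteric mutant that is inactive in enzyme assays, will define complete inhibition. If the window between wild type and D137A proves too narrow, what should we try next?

Before adding DNA or replicates, look at the end of your scale that is complete only by definition. Something nominally shut down may keep working at a low level, and that can be enough to move a readout a long way. In isolated retina, for example, neurons can still respond to light going off under drugs meant to silence that pathway, probably because one receptor type partly escapes. The blockade has to be verified before it is trusted.

Your equivalent of those drugs is a mutation that hinders assembly while leaving the catalytic residues in place. If the mutant consumes dATP, your ceiling drops, the window narrows and partial inhibitors look better than they are. More plasmid might even worsen this, although a role for abundance is unproven.

D137A can deplete dNTPs in overexpressing cells, less than wild type but clearly more than empty vector. Results elsewhere are inconsistent, so find out whether yours does. Run those three beside the catalytic mutant D207N, with protein levels matched. For each mutant, calculate (empty vector − mutant)/(empty vector − wild type) across independent transfections. If D137A scores above zero and D207N near it, let D207N define complete inhibition.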